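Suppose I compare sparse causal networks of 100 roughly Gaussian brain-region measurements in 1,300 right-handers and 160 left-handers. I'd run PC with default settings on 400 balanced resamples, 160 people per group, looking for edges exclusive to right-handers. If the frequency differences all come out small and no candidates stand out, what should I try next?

Best answer: Ask what balancing costs the group you're searching in. Making a strong dataset as insensitive as a weak one prevents some false contrasts, but real effects become harder to detect too. Extra rounds won't restore them, since each fit remains just as short of data.

Your right-hander graphs each use about an eighth of the available people. True exclusive edges could appear only sporadically, leaving you to decide wrongly that the groups are alike.

Next, bootstrap both groups at their actual sizes, 1,300 and 160, with replacement, and rank by right-hander minus left-hander frequency. For edges unique to the larger group, the power regained usually outweighs the weak shared edges admitted. Use matching when you turn to left-hander-only edges, where it tends to rank as well or better: draw 160 right-handers without replacement each round, and subtract their frequency from the left-handers' bootstrap frequency.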